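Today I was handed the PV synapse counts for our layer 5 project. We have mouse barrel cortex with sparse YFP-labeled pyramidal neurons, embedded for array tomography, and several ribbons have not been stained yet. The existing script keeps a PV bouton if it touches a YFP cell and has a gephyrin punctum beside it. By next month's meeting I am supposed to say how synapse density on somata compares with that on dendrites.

That gephyrin requirement will cost me unequally: perhaps a fifth to a third of somatic synapses, but only a tenth or so of dendritic ones. My soma/dendrite ratio would come out low. I'll instead require synapsin in the bouton, apposed to GABA-A α1 on the YFP cell, and merely annotate gephyrin. Those loss estimates are tentative, and α1 may miss synapses too, so I need each compartment's own detection rate against electron microscopy. I'll subtract chance hits from a shifted α1 channel, then divide by those rates before comparing densities.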